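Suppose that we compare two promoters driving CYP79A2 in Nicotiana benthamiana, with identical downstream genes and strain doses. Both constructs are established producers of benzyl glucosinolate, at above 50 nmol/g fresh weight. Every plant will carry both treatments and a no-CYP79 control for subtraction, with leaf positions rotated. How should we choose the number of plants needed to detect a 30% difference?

Leaf age affects expression, but rotating positions keeps it from favouring either promoter.

A subtler issue is that the blank comes from tissue lacking the enzyme. If a treatment alters its own background, subtraction leaves a bias that no number of replicates removes. An active CYP79 can indeed abolish host glucosinolate background, so subtraction can erase a minor product.

To mislead, however, the background must be an appreciable fraction of the signal. Here it is about 1 nmol/g, and both products exceed 50. Even its complete disappearance would lower either estimate by only about 2%, whereas the difference sought is at least 15 nmol/g.

We therefore subtract as planned and size the experiment in the ordinary way. Estimate the standard deviation of the within-plant differences from a small pilot, and calculate the number of plants for a paired test with 80% power at the 5% level.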